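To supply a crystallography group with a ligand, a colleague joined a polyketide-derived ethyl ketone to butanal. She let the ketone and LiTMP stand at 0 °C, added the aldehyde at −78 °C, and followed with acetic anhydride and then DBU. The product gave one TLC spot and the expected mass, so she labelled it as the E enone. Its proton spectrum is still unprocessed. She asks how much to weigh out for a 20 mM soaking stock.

The label needs checking before she weighs anything. Enolizing such ketones above −30 °C can leave around a quarter Z even after DBU, and neither mass nor a single spot excludes it. The proportion is uncertain for a new substrate, so she should integrate the β-vinyl peaks, confirming the normally downfield E isomer by an NOE between its α-methyl and γ-protons. If Z is present, she should remove it or remake the ligand, warming the enolate only to −50 °C. Each millilitre of stock then requires 0.020 mmol of pure E enone.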